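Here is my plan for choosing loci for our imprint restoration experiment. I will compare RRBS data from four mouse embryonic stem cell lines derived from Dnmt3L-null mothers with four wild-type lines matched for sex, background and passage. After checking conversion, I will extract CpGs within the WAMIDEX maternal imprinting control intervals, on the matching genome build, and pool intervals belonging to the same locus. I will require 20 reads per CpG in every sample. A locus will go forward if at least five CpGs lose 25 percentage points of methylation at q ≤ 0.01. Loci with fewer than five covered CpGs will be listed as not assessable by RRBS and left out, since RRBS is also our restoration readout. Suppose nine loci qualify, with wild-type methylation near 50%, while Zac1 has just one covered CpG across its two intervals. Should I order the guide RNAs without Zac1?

Your nine qualifying loci look credible. Wild-type methylation near 50% is what one methylated parental allele should give, and its loss fits the failure of Dnmt3L-null oocytes to establish maternal imprints. Matching the lines and checking conversion reduce the main culture and chemistry concerns. Those successes also argue against a general genome build error, although they cannot validate each individual interval.

The Zac1 count is harder to accept. RRBS misses much of the genome, but it enriches for CpG-rich DNA, and the Zac1 control region is a promoter CpG island with dozens of CpGs. Even a single well-covered fragment from such an island would normally report several. An unlucky arrangement of MspI sites is possible, but one CpG across two intervals makes me wonder whether you are seeing the island at all.

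Could the methylation loss itself remove it from your table? MspI cuts regardless of CpG methylation, so digestion should be unaffected. Unmethylated fragments do become more T-rich after conversion and can amplify or map differently, and your rule discards a CpG if just one of eight samples falls below 20 reads. The nine successes make a general bias of that kind unlikely, though a local dip in depth remains possible. The other possibility is that the two catalogue intervals are very short or lie beside the differentially methylated region. Using the right build and pooling them would not repair that.

If the coordinates are responsible, good Zac1 reads may already be sitting in your alignments. You would label a measurable locus as unassessable and omit a classic maternal imprint that you have every reason to expect is lost. I cannot be sure those reads exist, but looking takes about an hour.

Hold the order for that hour. Display both intervals against the Zac1 promoter island, also annotated as Plagl1, with unfiltered coverage from all eight samples. If they miss the established control region, correct them and apply your unchanged thresholds. Include Zac1 if it then passes, and otherwise order for the nine.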